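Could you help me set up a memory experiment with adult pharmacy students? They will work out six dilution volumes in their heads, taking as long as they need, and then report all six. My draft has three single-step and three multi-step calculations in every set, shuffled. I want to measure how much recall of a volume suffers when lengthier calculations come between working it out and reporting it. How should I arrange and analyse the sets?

Design the sets so that you can separate the calculation that produced a volume from those that followed it.

Children aged 7 to 11 doing self-paced sums recall answers to long sums worse than answers to short ones, although a sum adds nothing to its own answer's wait. That may not hold for adults doing dilutions, so treat it as a risk to check. In your draft, a volume followed by all three multi-step calculations must come from a single-step one. If such volumes are easier to remember, a simple comparison across delays could understate forgetting, even within one position. Shuffling leaves that link intact.

1. Drop the three-and-three rule, which is the most useful change. Choose each calculation's length by an independent coin toss, letting the number of long ones vary between sets.
2. Record each volume produced, its position and the solution time. Score recall against the student's own result.
3. Measure any cost directly. Compare volumes from long and short calculations at the same position with the same later calculations. Position six is simplest, since later work cannot explain a deficit there. Examine the earlier positions even if the sixth shows nothing.
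4. Fit a logistic model, allowing for repeated observations from each student: recall ~ position + own length + number of later long calculations. Treat position as a category. The last term estimates the harm from later processing, including both its time and its effort.
5. Check that your delay conditions ended up with similar shares of long-calculation volumes. With independent lengths, removing own length from the model should barely move the forgetting estimate even if the cost is real, so judge the cost from step 3.

Run the independently generated sets, and report the effects of own length and later length as two separate results.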